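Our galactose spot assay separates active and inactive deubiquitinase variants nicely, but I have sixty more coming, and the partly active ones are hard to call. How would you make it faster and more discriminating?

I'd move to liquid growth curves in 96-well plates, at an induction level chosen to spread out the partial variants. Full galactose induction can make a weak enzyme look much like wild type, and spots only resolve fairly large differences.

- Tune the assay first with wild type, the catalytic mutant and three or four awkward variants. Galactose dosing tends to be switch-like, so an estradiol-responsive Gal4 driver is useful and works with your existing GAL plasmids. Try 0 to 100 nM, and pick one dose where wild type just reaches its full effect and one about a third of that.
- Transform in 96-well format and carry three independent transformants per variant, using a centromeric or integrated construct to limit copy-number noise.
- Grow selective starters in raffinose, dilute and let them return to log phase, then inoculate 150 microliters at OD 0.05. Read every 15 minutes for 36 to 48 hours at 30°C with shaking.
- Put wild type, the catalytic mutant, empty vector and one partial variant on every plate, and fill the edge wells with water. Sixty variants in triplicate take four plates per condition, including an uninduced set.
- Score area under the curve, scaled between the catalytic mutant and wild type on that plate. End the window around when the fastest control saturates, so late escapers don't distort it.

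Blot the intermediate and inactive variants, because an unstable protein looks just like a poor catalyst. Growth gives a ranking, so confirm a few with ubiquitin-AMC or chain cleavage before quoting relative activities.

If reader time is scarce, pin quadruplicates onto agar in 384 format and measure colony size from scans on days two and three. Pooled competition with barcode sequencing becomes worthwhile once you have hundreds of variants. Whichever you choose, freeze the transformants as an arrayed glycerol plate so that repeats need only a pinning step.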